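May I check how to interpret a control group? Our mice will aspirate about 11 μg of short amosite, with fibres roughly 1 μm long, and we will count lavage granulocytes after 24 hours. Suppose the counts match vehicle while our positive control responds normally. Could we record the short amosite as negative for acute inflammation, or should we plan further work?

Yes, you could record it as negative. Low counts can mislead with long amosite at 50 μg, which can yield fewer granulocytes than long silver nanowires while injuring the lung more. That comparison calls for sections of unwashed tissue. Your amosite is short and given at about 11 μg, a treatment that is negative at 24 hours by histology as well as lavage, so there are no lesions for the count to overlook. Keep the lavage design, and report a vehicle-level count as no acute inflammation at this dose and time.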